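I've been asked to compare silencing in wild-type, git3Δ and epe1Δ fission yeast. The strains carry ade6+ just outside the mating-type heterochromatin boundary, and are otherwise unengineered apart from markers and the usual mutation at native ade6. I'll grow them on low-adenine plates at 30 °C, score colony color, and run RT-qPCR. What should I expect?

Excess adenine could hide the red pigment, but these plates are low in it.

I am treating a signaling mutant as a way to lower Epe1, and upstream changes can disturb an assay's starting conditions as well as the process of interest. That happens with TetR-Clr4-SET at tetO-gfp+: for unknown reasons, git3Δ weakens silencing before tetracycline release, so a poor start can look like poor memory, even after normalization.

That confusion needs a tethered starting state whose survival I'm trying to measure. I have no tether and no release. I'm measuring spreading across a native boundary, where git3Δ increases silencing.

So I expect git3Δ to give redder colonies and less ade6+ RNA than wild type, with epe1Δ showing the stronger effect. I'll plate the three side by side, normalize the RNA to a reference transcript, and report the differences as boundary silencing.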